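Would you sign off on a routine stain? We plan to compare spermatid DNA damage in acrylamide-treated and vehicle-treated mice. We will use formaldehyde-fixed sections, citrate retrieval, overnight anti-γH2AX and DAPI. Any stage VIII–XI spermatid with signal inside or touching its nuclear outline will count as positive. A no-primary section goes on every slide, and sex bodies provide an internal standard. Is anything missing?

The words "or touching" give me pause. A rule that accepts signal at an object's rim also accepts signal from anything fastened to that rim, and antibodies sometimes bind more than their target. A spermatid nucleus has the acrosome fastened to it. Staining there would make undamaged cells positive in both groups, which could bury a treatment effect.

What's missing is a test of whether your anti-γH2AX cross-reacts with acrosomes. This has been suggested but not established, and the suspect staining along elongating heads awaits checking, while labs differ on round spermatids. Omitting the primary removes right and wrong binding together, and sex bodies demonstrate only the right kind.

First stain normal testis with peanut agglutinin added at about 5 µg/mL, and examine confocal planes at about 0.3 µm intervals. If γH2AX follows the acrosome at a given stage, remove that region, enlarged for optical blur, from the nuclear mask, and list inseparable cells as unscorable. Otherwise retain the whole mask. Require round-spermatid foci to lie within the resulting region. Elongating spermatids are naturally γH2AX-positive, so compare their mean intensities step for step.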